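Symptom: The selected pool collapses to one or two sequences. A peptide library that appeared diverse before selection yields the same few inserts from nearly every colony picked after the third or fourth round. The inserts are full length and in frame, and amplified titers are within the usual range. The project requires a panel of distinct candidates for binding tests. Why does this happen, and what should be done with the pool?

The pool has most likely been through too many rounds. Small advantages in capture compound, so a clone recovered five times better than its neighbors gains over 600-fold in four rounds. The winners may be good binders, and the other candidates are probably still in the earlier pools. Less welcome causes are clones that grow faster or bind the beads, tag or blocker, followed by a bottleneck from a harsh first round.

Test the dominant clones by phage ELISA against the target, an unrelated protein with the same tag, and blocked support. Keep them if they are specific. Signal on the controls indicates background binders. No signal can mean a growth advantage, but multivalent selection can also enrich binding too weak for ELISA, so compare recovery with and without target before discarding a clone. If it enriched early, depends on target and your other hits are all weak, keep it as a provisional parent for affinity maturation, since a weak start need not limit the final affinity. A first-round output of only hundreds of clones points to a bottleneck.

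Stop panning the final pool and return to rounds two and three. Screen 96 to 192 colonies, favoring round two, and if possible sequence about 100,000 reads from each round. Group the sequences into families and choose 20 to 30 enriching representatives. Several related sequences are better evidence than one abundant clone, and rare candidates can simply be synthesized.

If the early pools are also narrow, repeat the selection with a gentle first round, amplify the whole eluate briefly, deplete on the support and stop after two or three rounds. To favor other epitopes, block the target with the dominant peptide.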